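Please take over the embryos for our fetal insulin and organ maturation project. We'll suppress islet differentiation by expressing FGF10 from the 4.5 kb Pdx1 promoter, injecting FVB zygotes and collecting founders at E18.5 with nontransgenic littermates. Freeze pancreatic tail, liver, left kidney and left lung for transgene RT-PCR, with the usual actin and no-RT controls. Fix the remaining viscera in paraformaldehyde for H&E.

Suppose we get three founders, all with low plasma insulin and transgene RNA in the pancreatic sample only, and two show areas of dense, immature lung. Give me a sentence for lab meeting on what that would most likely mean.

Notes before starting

The tempting sentence is that low fetal insulin delays lung maturation, since the transgene appears confined to pancreas. The direction bothers me, though. It is excess fetal insulin that ordinarily holds back surfactant production. Deficiency could restrict growth, but a circulating cause should affect the lung fairly evenly, and we would be seeing patches in only two of three insulin-deficient animals.

Could the patches be collection artefacts? At E18.5 the lung is saccular, and uneven gasping or compression can leave dense areas. Littermates get the same handling, however, and collapsed saccules look different from crowded tubules lined with cuboidal epithelium. Taking the immaturity as real, I need another cause. FGF10 arriving from the pancreas is a poor candidate because it binds heparan sulfate and acts over short distances.

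FGF10 made within the lung would fit very well. It signals through FGFR2b to keep distal epithelium proliferating and undifferentiated, much as we intend it to do in pancreas. The evidence against this is the negative RT-PCR, but that comes from the left lung, while every section comes from the right. These are founders, each with its own insertion site and quite possibly mosaic, and a promoter fragment can misfire outside its usual territory. A few expressing clones could produce right-sided lesions while leaving the left lung negative. Actin and no-RT controls cannot speak for tissue that never entered the tube. Needing this to happen in two independent founders gives me some pause, but it explains both the patchiness and the histology better than insulin does.

I favour local expression with moderate confidence, and would check it by in situ hybridisation for the transgene on sections adjacent to the lesions, using the blocks we will already have. For lab meeting I'll offer: "The immature patches most likely reflect local, mosaic FGF10 expression in the right lung, which our left-lung RT-PCR could not detect, so we should not yet attribute them to low insulin."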